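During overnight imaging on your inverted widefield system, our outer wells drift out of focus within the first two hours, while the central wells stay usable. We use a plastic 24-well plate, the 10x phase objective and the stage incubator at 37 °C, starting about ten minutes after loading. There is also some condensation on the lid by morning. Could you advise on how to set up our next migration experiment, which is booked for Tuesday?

The likeliest cause is the plastic plate warping as it warms, since ten minutes is too short for it to settle.

On Tuesday, preheat the incubator and holder for at least two hours. Use warm medium, fill the spaces between wells with warm sterile PBS, and leave the plate firmly seated on the stage for 60 to 90 minutes. Then focus each position, recheck after 15 minutes and enable autofocus if available. Please allow for this in your booking.

The condensation suggests a cool lid, so set the top heater, if adjustable, 1 to 2 °C above the base, and keep the humidifier filled.

If drift persists, or you must start immediately, use the central wells or take five planes about 15 µm apart and keep the sharpest.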